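One bright spot often appears in Toxoplasma parasites that strongly express a tight-binding probe for the lipid PtdIns4P. It resembles the Golgi, but can be a vesicle cluster that the probe creates, probably by tying up the lipid.

In a misshapen fission yeast mutant, the actin label Lifeact-GFP partly restores shape, probably by changing actin dynamics. Untreated controls thus start partly cured, which may hide a supplement's benefit. In both cases, labelling changes what counts as normal.

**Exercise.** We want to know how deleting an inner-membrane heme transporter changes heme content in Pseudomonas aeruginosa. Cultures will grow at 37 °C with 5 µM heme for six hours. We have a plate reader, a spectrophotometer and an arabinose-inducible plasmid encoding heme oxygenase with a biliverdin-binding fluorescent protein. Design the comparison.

**Solution.** Like those labels, this sensor interferes with its target, so controls carrying it may be shifted too. It consumes heme, and the mutant may respond differently from wild type. Dimming helps with the lipid probe, but here even withholding inducer can leave a false deficit, possibly because the promoter leaks.

An uninduced strain is therefore no substitute for a sensor-free one. A chemically confirmed deficit can turn into a surplus once the sensor is absent. Grow each genotype induced, uninduced and with empty vector, harvesting together. Measure heme chemically, normalize to biomass, and divide mutant by wild type. Attribute only the empty-vector ratio to the deletion alone.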